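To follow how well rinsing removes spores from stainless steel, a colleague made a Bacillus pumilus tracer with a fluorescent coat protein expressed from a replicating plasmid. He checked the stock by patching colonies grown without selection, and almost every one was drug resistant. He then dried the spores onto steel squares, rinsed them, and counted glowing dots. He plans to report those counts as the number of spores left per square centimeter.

Measure the stock's labeled fraction first, by selecting a few hundred spores in brightfield and dividing the number brighter than untagged controls by the total. Plasmid fusions can leave many spores dark even above 99% marker retention, because resistance does not establish expression or assembly. His dots could therefore substantially undercount the residue.

For quantitative tracing, he should integrate the fusion in single copy and recount. Expect dimmer spores, with perhaps over 90% labeled. That expectation comes from exosporium proteins in one species, so his own count must confirm it for this tracer.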